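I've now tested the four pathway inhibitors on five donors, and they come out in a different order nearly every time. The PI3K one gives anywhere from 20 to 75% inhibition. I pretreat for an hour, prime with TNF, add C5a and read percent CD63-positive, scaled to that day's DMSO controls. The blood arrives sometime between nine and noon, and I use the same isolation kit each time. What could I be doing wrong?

My best bet is variable cell age and preactivation, compounded by the hour's pretreatment. Record draw times, start isolation within a fixed interval (ideally two hours), and shorten pretreatment to 20 to 30 minutes if your inhibitors allow.

Your readout may amplify this, because percent positive depends on the gate and weak control responses make ratios unstable. First, reanalyse your files using median CD63 minus the unstimulated baseline, then plot inhibition against control response and arrival time. A trend with either suggests where to start. In future, give each inhibitor its own unstimulated well, since it may shift resting CD63.

Doses on the steep part of the curve also shuffle rankings, so run three or four concentrations in duplicate from single-use aliquots. To rank granule release, use a supernatant MPO ELISA, because CD63 also travels on other vesicles and can understate inhibition for some pathways.

Finally, repeat two donors on separate days. If each reproduces their own order, the donor differences are probably real and worth reporting.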